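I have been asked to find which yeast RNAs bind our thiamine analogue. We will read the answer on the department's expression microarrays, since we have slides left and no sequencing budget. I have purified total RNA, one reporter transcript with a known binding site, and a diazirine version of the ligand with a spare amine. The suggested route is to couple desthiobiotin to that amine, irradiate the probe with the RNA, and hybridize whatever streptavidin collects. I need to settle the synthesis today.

My first thought is that the suggested route saves material. But the tag or its linker seems to stick weakly to RNA, and light would make those contacts permanent. Unrelated transcripts would survive washing and could bury the target. That happens before detection, so arrays will not protect me. I will attach the tag after crosslinking and accept losing about half the RNA.

1. I will acylate the amine with 4-pentynoic acid NHS ester and make a matching diazirine-alkyne without the ligand.
2. Each compound gets 5–10 µg of refolded RNA, with an input aliquot saved. After 30 minutes, I will irradiate at 365 nm for 15 minutes and ethanol-precipitate.
3. I will click for one hour at 37 °C with 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate, then reprecipitate.
4. The denatured RNA goes onto streptavidin beads for an hour, followed by two washes each in 1% SDS, 50 mM NaCl buffer and 500 mM NaCl buffer.
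5. I will elute for five minutes at 95 °C in 95% formamide with 10 mM EDTA and column-purify.

Before using slides, I need RT-qPCR on the reporter and two unrelated transcripts across 10–100 µM probe. With input fraction f, percent input is 100 × f × 2^(Ct_input − Ct_pulldown). I want the dose with the best reporter-to-unrelated ratio and almost nothing from the ligand-free compound. Free ligand should lower only the reporter. That drop alone would not reassure me, because a sticky probe shows it too.

Then I will compare triplicates against the ligand-free compound, shortlist at log₂ fold change above 0.5 and adjusted p below 0.05, and confirm by competition. Support for this design comes from one bacterial riboswitch and its ligand, so my own titration must show that it carries over.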